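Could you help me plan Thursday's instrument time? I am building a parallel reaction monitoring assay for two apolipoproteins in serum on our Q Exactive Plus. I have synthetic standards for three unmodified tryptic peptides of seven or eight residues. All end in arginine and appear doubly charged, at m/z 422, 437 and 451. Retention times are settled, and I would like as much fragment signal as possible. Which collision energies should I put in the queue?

Switch to direct collision energy (CE) and make your first injection at 10, the lowest setting allowed. Peptides like yours usually do best at 10-12. The customary normalized collision energy (NCE) of 27 converts to about 21 for these precursors, so even a search a few units below that would overshoot. Short peptides with a mobile proton probably cleave so easily that extra energy mostly destroys useful fragments.

1. Queue CE 10, 12, 14 and onward, stopping once signal clearly falls.
2. Plot the areas of each peptide's ten or so strongest fragments, separately and summed. You may see only a decline. In that case, record the maximum as lying at the instrument limit, since the true optimum could be lower.
3. Inspect the fragments in serum digest. Pick a quantifier free of interference and set CE from its own curve, keeping enough qualifier signal for ion ratios.
4. Compare your final settings with NCE 27 in triplicate.

The expected range rests on few peptides and one instrument, so let your own curves decide.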